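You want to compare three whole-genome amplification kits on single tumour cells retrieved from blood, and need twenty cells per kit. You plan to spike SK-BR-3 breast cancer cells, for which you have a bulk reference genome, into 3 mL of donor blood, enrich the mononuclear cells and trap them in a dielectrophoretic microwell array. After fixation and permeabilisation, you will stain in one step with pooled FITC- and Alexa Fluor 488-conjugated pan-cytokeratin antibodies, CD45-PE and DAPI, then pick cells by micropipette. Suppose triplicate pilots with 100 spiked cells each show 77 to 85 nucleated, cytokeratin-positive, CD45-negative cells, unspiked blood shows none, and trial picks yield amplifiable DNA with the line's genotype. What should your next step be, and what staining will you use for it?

Your pilots would be recovering about four fifths of the spiked cells through enrichment, trapping and staining. You need sixty cells altogether, so a few similar runs should cover that comfortably, even with losses during picking. The remaining question is whether anything in the preparation would distort the comparison between kits.

The two cytokeratin conjugates emit in the same channel, which is fine because both are there to answer the same question. FITC bleaches more readily, and green emission can spill into the PE channel, but your recovery suggests that neither is hiding many cells. Pooling antibodies could raise background on leukocytes, yet the unspiked blood shows no false positives. Separating the antibodies or changing dyes would solve no problem you have seen.

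Fixation matters more, because it can crosslink or damage DNA as well as preserve the cell, and the kits may tolerate that differently. An amplifiable product with the right genotype doesn't prove even genome coverage. However, coverage and allele dropout are what you are about to measure, and fixed cells are the material this workflow produces. Your ranking will apply to cells prepared this way, which is the useful comparison.

DAPI binds DNA and its excitation light can damage it, but brief imaging and dilution during picking should make that a small, shared effect. The trapping field and permeabilisation are likewise common to all three kits, and the trial picks argue against serious template loss. A stray leukocyte could contaminate an occasional pick, although donor alleles should stand out against your bulk reference. Real differences between SK-BR-3 cells will add scatter without favouring a kit, provided allocation is fair.

I would go straight on to collecting the sixty cells, using the same one-step stain of pooled FITC and Alexa Fluor 488 pan-cytokeratin antibodies, CD45-PE and DAPI. Randomise cells from each run evenly across the kits so that batch and waiting time cannot masquerade as kit performance, and include a cell-free pick of the surrounding buffer for each kit. With those pilot results, I would be confident proceeding without further optimisation.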